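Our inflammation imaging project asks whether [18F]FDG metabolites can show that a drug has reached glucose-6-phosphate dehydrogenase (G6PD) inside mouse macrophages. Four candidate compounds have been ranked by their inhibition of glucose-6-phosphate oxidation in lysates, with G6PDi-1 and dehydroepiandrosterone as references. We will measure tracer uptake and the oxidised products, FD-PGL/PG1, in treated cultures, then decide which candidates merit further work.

No candidate will be rejected for failing to lower FD-PGL/PG1. The reference drugs themselves can raise this metabolite and tracer uptake, so the existing ranking predicts neither the size nor the direction of the cellular response. The analysis will proceed in three stages.

1. Establish the peak's source. Label intact macrophages about 72 hours after knocking down either G6PD or hexose-6-phosphate dehydrogenase, confirming depletion by immunoblot. The former should remove much of the peak and the latter very little. If confirmed G6PD loss leaves it unchanged, do not use it as a G6PD marker, however well the drugs agree.
2. Reassay every compound against vehicle with FDG-6-phosphate, alongside glucose-6-phosphate. Tabulate the substrates separately, since a drug may affect them differently.
3. Analyse cellular changes in both directions. Express FD-PGL/PG1 as a proportion of all peak areas, then scale by uptake per cell. Flag any accompanying increase in FDG-1-phosphate as a possible wider metabolic shift.

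Support for these predictions is sparse, mixed across laboratories and unconfirmed in animals. Verify them in macrophages before scoring candidates.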